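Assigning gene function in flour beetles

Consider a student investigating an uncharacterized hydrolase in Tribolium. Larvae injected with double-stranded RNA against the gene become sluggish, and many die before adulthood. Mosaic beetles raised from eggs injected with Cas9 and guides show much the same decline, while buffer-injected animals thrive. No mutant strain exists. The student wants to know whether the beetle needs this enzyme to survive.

Unrelated injuries all make beetles sluggish, so two reagents can agree through separate artifacts. Before claiming a requirement, breed germline nulls. Sequence two independent frameshifting deletions of essential coding sequence, cross them together, and score survival and movement under the original conditions. If the nulls decline too, the claim is supported, ideally with rescue. If they are healthy, apply each reagent to both nulls and wild types. Genetic compensation predicts that nulls will be protected, whereas sickness in beetles with no functional target shows that the reagent causes an artifact.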